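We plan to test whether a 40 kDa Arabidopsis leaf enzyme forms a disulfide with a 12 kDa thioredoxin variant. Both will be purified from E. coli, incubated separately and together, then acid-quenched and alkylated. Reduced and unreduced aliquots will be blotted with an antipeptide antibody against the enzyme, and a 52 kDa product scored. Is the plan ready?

Oxidation during sample handling is the common concern, and the acid quench and alkylation address it.

The plan also identifies a product by size, which misleads whenever something else gives a signal at the same place. Material from unwashed glass vials, for example, can be counted as arginine because the two leave a column almost together.

Such an error needs a second occupant. In total leaf extracts this is the Rubisco large subunit, near 50 kDa, whose nonspecific signal can increase without reductant. A band appearing there only in unreduced lanes is then suspected to be Rubisco first.

These proteins, however, come from E. coli, which makes no Rubisco. Run the experiment as designed. A 52 kDa band that requires both proteins and disappears on reduction can be read as their disulfide-linked complex.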